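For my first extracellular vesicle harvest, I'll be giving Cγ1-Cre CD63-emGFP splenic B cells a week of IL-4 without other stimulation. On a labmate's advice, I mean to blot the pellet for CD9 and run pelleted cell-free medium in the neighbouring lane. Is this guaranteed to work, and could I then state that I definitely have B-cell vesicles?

It is the right plan, but it cannot give you that proof. CD9 is reliably detected in this condition, whereas CD81 and CD63 are not. What is uncertain is why. The stimulus might alter vesicle formation and sorting, or there might be few vesicles, with CD9 showing through a more sensitive antibody or coming from serum or debris. Your blank checks the medium's contribution, but it cannot reveal debris shed by cells.

Check the setup once by growing an LPS plus IL-4 culture alongside your sample and blank, all in 10% exosome-depleted serum. Run 10 µg of each vesicle pellet non-reduced, match the blank to the medium volume behind your IL-4 lane, and probe all three markers. All should be strong with LPS plus IL-4. If one is missing there, check its antibody and, for CD63, the reporter genotype.

Comparable CD9 in sample and blank means that it cannot qualify your prep. If the sample is clearly stronger, report it as CD9-positive above medium background and proceed, even without CD81 or CD63.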